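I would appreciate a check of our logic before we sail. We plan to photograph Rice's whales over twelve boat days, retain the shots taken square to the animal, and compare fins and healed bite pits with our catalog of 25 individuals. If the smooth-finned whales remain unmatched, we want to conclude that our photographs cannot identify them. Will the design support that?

No, because your screening could discard the photographs that identify them. Depressed cookiecutter scars are often a smooth-finned Rice's whale's main distinguishing marks, and they can stand out in oblique shots.

Retain readable features at any angle or distance, and rate image quality apart from how the fin is presented. Accept a match when two examiners agree and one feature is conspicuous, requiring multiple body marks for those smooth-finned animals. Some may still elude you, but report a whale as unidentified only after examining all its readable frames.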